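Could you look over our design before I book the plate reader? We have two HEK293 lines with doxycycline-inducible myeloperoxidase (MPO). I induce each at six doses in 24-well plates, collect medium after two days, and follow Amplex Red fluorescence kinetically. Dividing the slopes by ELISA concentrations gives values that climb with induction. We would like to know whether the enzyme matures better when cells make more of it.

Activity in conditioned medium reflects only the MPO that has survived the hydrogen peroxide generated during culture, whereas ELISA also counts permanently inactivated molecules. Losses vary by line and are probably heaviest at low expression, so your trend could arise without any change in maturation.

1. Repeat the induction with catalase in complete medium, protected from light and exchanged daily. This matters most, since nothing added afterward restores activity.
2. Try concentrations around 0.5 µM, as no optimum is established. Choose one that gives plateau specific activity across both lines and all induction levels. Keep catalase-free wells and catalase-treated parental cells alongside.
3. Collect into 50 nM catalase and 1 mM PMSF, clarify, and freeze at −80°C. Pool daily harvests identically.
4. Bind MPO to antibody-coated wells and wash thoroughly before adding Amplex Red. Fluorescent detection also needs peroxide, which residual catalase would destroy.
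5. Run the ELISA separately, calibrate both readouts against one purified MPO, and calculate 100 × active/total.

If protection flattens the trend, peroxide explains it. If it persists at saturating catalase, maturation is worth investigating.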